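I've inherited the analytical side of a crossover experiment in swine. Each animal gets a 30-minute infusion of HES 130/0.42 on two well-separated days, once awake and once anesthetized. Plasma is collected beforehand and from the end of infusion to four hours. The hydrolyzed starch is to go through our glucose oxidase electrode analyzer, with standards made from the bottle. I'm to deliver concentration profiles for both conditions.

What does the electrode actually see? It still relies on an enzyme, so it will miss hydroxyethylated glucose just as a photometric kit does. Bottle standards compensate only while the starch keeps its original substitution.

I might have trusted the earliest draw, but the animal cleaves and clears starch all through the infusion. Most of the increase in substitution will be behind us by that draw. Pairing the sessions won't recover the true concentrations either, because both will read low.

I'll put samples and standards through hot alkali, ethanol precipitation, acid hydrolysis and neutralization, then measure each by electrode (U) and by o-toluidine for total glucose (T). The profiles will come from o-toluidine. I anticipate values roughly 15–30% above the electrode's HES results from first draw to last, although I can't assume that range holds in both conditions. Calculating 1 − U/T for the bottle and each draw will show me the substitution in each session.

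My agreement control will be freshly spiked, ice-cold blank plasma, processed straight away. No post-infusion tube qualifies.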